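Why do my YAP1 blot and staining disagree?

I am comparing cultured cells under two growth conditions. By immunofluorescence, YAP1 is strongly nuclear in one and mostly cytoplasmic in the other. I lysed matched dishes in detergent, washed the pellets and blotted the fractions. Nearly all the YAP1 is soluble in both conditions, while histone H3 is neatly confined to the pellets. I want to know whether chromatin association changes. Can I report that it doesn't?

Not yet. YAP1 can wash out during native lysis while histones stay put. Ordinary fractionation usually serves for localization, but when visibly nuclear YAP1 blots as soluble, crosslink the intact cells with cleavable dithiobis(succinimidyl propionate), or DSP.

For each 10 cm dish, withholding reducing agents until the end:

1. Rinse off medium. Add 6 mL of fresh 1 mM DSP in PBS for 30 minutes at room temperature.
2. Quench for 15 minutes with 180 µL of 1 M Tris pH 8.0, then rinse three times with PBS.
3. Lyse in 400 µL of 50 mM Tris pH 8.0, 150 mM NaCl, 1% Tween-20, 0.5% deoxycholate, 0.1% SDS and 6 M guanidine hydrochloride, plus protease inhibitors and RNase.
4. Spin at 15,000 × g for 10 minutes at 4°C. Rinse five times with PBS and repellet.
5. Sonicate in LDS buffer with DTT and heat at 70°C for 10 minutes.

Blot equal cell equivalents and confirm actin depletion. Labs see differing washout for unknown reasons, so include a dish without DSP and check the trend against your staining.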